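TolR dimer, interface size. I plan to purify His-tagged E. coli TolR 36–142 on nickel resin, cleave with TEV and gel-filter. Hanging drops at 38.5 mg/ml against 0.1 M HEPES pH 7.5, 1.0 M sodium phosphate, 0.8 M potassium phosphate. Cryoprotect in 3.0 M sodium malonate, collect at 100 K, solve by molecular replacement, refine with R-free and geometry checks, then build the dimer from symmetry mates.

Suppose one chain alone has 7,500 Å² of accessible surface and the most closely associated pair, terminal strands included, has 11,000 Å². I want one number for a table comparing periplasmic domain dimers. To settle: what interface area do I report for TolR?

Two separate chains would expose 15,000 Å², and the pair exposes 11,000 Å², so association buries 4,000 Å² across both partners. Before using that, I want to know whether the preparation could have manufactured the contact.

Nickel resin concentrates the tagged chains, and leached nickel can bridge His tags, but cleavage and gel filtration remove that route. TEV is specific and normally leaves only a short remnant, which I would exclude if it touched the interface. Concentrated protein and 1.8 M phosphate favour association, while HEPES might occupy a surface pocket. Malonate can replace bound phosphate and dehydrate the crystal, and cooling contracts the lattice slightly. Could these steps make a packing contact look like a dimer? Ordinary packing contacts bury roughly a few hundred to a thousand Å² per chain. This one buries 2,000 Å², in a protein known to dimerise, so I find that unlikely. Soaking and cooling should only adjust its margins.

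I also wonder about the terminal strands, since the construct lacks its membrane helix and strands exchanged between partners can contribute much of an interface. But if they are well ordered in the density, they are real contacts in this structure, and trimming them would measure a different object. They could explain a difference from shorter constructs, so I would give the residue range without implying that TolR keeps this arrangement throughout its working cycle. The subtraction holds provided the isolated chain uses the same coordinates, strands included, with the same probe and with waters and ions removed. Symmetry makes the two chains identical.

I would report an interface area of 2,000 Å², calculated as (2 × 7,500 − 11,000)/2. I would label it as area per subunit for TolR 36–142, footnote that it includes the terminal strands and corresponds to 4,000 Å² total buried surface, and use that convention throughout the table.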